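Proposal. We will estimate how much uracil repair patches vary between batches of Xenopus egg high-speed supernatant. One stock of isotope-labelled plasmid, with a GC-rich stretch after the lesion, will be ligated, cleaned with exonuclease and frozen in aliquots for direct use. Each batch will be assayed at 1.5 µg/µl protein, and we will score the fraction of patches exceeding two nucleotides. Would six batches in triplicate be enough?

Review. Before counting replicates, notice that they all inherit one physical form of the substrate, fixed by its manufacture. If that form restricts what a system does, every repeat meets the same restriction, and close agreement gives false confidence.

Your stock will be relaxed, as ligated circles are. In egg extract, relaxed DNA of this kind yields almost no patches beyond two nucleotides, so all eighteen reactions could score near zero. You would call the batches uniform while missing the products in which they might differ. Negative supercoiling brings those products to roughly two-thirds of the total. It probably alters protein loading before the strand is cut, though this is unproven, and the extract's own topoisomerases do not erase the difference.

Please divide the stock before freezing. Incubate one portion with gyrase and ATP at 37°C for about three hours, mock-treat the other, and phenol-extract and precipitate both. Check them on an intercalator-free gel, since ethidium separates the two closed forms poorly. Then run both forms in triplicate with two batches, and use the scatter on supercoiled DNA to plan the full series. Budget for both forms in every batch, and state variability separately for each.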